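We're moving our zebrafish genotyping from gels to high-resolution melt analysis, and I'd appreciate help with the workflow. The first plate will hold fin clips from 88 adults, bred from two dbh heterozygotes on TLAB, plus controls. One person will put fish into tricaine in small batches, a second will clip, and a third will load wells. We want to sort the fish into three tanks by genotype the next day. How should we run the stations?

The anesthesia station matters most. Expect about 22 homozygotes, which you can't identify until the plate is read. Such adults often die following a clip in standard 0.16 mg/ml tricaine and come through at 0.08 mg/ml, though that is practical experience without a controlled test behind it. You could get excellent melt curves for fish you no longer have.

1. Fill the bath at 0.08 mg/ml before any fish goes in.
2. Replace batches with one fish at a time, netted gently, so that none waits in anesthetic.
3. Have the clipper confirm unresponsiveness every time, as it's still an open question whether this dose suffices for the siblings.
4. Beside each well number, enter anesthetic depth, exposure time, recovery and any death before opening the melt results.
5. Compare those entries across the three genotypes.

With adequate anesthesia and surviving homozygotes, make the half dose your starting point for future tanks that could contain them. With shallow anesthesia or a cluster of homozygote deaths, shut the stations down and review the drug and handling with your veterinarian.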